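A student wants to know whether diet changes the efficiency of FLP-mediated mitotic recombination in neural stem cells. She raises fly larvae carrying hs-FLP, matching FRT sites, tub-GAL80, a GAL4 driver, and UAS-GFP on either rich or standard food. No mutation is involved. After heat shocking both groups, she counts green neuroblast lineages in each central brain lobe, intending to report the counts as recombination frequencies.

**How does a lineage become green?** Either recombination removes GAL80, or the neuroblast heritably silences an intact copy. Richer food can increase this background, mimicking more efficient recombination.

**How can she identify real recombinants?** She should put a GAL4-independent marker distal to the FRT on the GAL80 arm and count only green lineages that have lost it. Another UAS reporter would label both kinds.

**How should she measure background?** On each diet, she should count clones per lobe, including empty lobes, in unshocked siblings and, ideally, shocked larvae lacking FLP.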